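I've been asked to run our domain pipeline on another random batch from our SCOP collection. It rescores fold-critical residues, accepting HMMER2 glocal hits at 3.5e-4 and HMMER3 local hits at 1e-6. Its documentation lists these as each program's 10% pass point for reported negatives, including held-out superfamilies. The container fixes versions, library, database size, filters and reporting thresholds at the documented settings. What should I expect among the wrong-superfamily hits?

I'll be comparing outputs that were sifted differently before scoring, and harsher sifting can leave more impressive mistakes. That is probably part of why HMMER3's false hits look more significant after rescoring. Should I therefore predict that more of them will slip through?

That would follow if the programs shared a cutoff, or might if the values came from another setup. But each has its own measured value, HMMER3's is already 350 times stricter, and the container preserves the conditions under which they hold. My sequences come from the same collection, too.

I expect roughly a tenth of each program's reported negatives to pass, allowing for sampling variation, though the raw counts may differ. I'll run the pipeline as it stands.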